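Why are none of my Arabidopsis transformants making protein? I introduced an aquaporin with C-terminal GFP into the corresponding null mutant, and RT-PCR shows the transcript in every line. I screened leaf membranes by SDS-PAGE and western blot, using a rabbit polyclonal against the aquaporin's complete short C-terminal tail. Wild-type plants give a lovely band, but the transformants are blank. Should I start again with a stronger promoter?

Blank lanes like these arise either when little protein accumulates or when the antibody cannot recognise the version you made. A serum against a short tail may owe nearly all its signal to an epitope that includes the free carboxyl end. Joining GFP there can eliminate detection despite preserving every native residue, and SDS will not bring that end back. Documentation is sparse and this explanation is untested, but checking is much quicker than transforming again.

Load wild type, the null mutant and your transformants on replicate gels. Probe one blot with your serum and another with anti-GFP or an antibody against a distant part of the aquaporin. Look for a band about 27 kDa above the native apparent mass that is absent from both controls. Free GFP near 27 kDa does not count as intact fusion.

If only the second antibody finds the fusion, your plants express it, and you should screen with that antibody. If neither does, expression remains unconfirmed. Check extraction and include a positive control for the second antibody before changing promoters.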